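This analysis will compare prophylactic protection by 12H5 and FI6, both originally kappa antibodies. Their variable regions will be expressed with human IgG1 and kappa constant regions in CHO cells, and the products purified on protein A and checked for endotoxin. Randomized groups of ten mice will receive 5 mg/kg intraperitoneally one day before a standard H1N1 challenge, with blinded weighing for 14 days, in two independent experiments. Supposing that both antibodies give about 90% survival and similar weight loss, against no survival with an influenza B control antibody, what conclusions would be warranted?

The obvious reading is that both antibodies protect strongly, and that protection is antigen-specific, since the control fails. Reformatting could distort the comparison if it weakened FI6 binding and so flattered 12H5. However, the binding sites lie in the retained variable regions, both light chains remain kappa, and such transfers usually preserve affinity. A seriously impaired antibody would also be unlikely to save 90% of mice from an otherwise lethal challenge. The straightforward reading therefore holds: in the same human IgG1 format, 12H5 and FI6 give strong, comparable prophylaxis against this H1N1 strain at 5 mg/kg. Ranking their potency would require lower doses, because both are near maximal protection.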